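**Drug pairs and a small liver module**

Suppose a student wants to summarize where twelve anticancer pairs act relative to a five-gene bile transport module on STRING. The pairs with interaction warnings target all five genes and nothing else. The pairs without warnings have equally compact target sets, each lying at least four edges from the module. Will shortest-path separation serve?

Across broad collections of kinase inhibitor and taxane pairs, separation usually places synergistic unflagged pairs nearer toxicity genes than antagonistic flagged pairs, and propagation with enrichment is the better way to compare them. Here, however, the flagged targets coincide with the module. Separation is the mean nearest-neighbour distance between two sets minus the average of their internal distances. The first term is zero for flagged pairs and at least four for the others, while equal compactness makes the second term identical. Flagged pairs must come out closer, so the student should use separation as planned.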